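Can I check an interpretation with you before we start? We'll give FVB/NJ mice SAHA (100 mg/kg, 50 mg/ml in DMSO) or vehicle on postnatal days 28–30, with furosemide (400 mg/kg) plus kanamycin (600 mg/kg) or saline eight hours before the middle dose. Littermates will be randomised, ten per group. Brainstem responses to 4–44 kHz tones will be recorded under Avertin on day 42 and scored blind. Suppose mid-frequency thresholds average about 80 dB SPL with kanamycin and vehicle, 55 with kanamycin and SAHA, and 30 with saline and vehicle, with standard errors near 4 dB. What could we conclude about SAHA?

Kanamycin must pass from the injection site into blood, cross into the cochlea with help from furosemide, enter hair cells and injure them before it causes a lasting threshold shift. SAHA is present before and after that exposure, so it could act by changing renal clearance, cochlear entry or the cells' response to injury. Reduced delivery could account for some or even much of the benefit, but hearing would still have been preserved. This limits claims about mechanism without undermining protection itself.

SAHA also reaches the rest of the auditory pathway and might impair hearing in its own right, which the three stated groups do not isolate. However, such harm would raise thresholds in treated mice and make protection look smaller. To manufacture the benefit, SAHA would instead have to improve sensitivity by about 25 dB independently of injury, twelve days after the last dose. That is implausible for a rapidly cleared drug in young mice whose normal thresholds are already around 30 dB SPL. A SAHA-with-saline group would help attribute the remaining deficit, but is not needed to establish the benefit.

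At the recording step, temporary drug effects could in principle be mistaken for permanent damage. By day 42, however, thirteen days have passed since furosemide, whose suppression of the endocochlear potential largely resolves within hours to a day. Avertin and the roughly 2 ml/kg DMSO vehicle are shared by the groups, leaving no likely source for a difference of this size.

The supported conclusion is that SAHA gives substantial but partial protection against kanamycin–furosemide hearing loss at mid frequencies. It reduces the threshold shift from about 50 to 25 dB, a benefit of 25 dB with a standard error near 5.7 dB and a rough 95% interval of 13–37 dB. Protection at other frequencies, hair-cell survival and a histone-dependent mechanism each need their own evidence.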